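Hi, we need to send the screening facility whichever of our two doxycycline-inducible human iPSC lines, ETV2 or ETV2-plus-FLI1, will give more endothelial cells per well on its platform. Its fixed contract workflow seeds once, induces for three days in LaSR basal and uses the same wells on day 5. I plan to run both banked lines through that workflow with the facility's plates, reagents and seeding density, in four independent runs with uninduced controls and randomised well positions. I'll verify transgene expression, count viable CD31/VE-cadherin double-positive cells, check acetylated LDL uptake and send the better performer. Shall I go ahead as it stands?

The main danger in a comparison like this is choosing a winner under conditions that differ from those in which it will be used. Induction length, medium and density could each change the ranking, but you are reproducing the facility's workflow with its own plates and reagents. One line might overtake the other with longer induction or replating, but the contract allows neither.

The lines could also differ through integration site, silencing or clonal growth rate, independently of FLI1. That would matter if you were claiming that FLI1 improves differentiation. You are choosing between two banked lines, however, and those properties travel with whichever you send. Your expression check will reveal a failed induction, and the uninduced controls will show any leaky or spontaneous differentiation.

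The readout could mislead if it were a percentage, since a sparse, pure culture would beat a well containing more endothelial cells. Counting viable double-positive cells per well measures the yield you need. CD31 alone can mark haematopoietic cells, and macrophages also take up acetylated LDL, but those two together with VE-cadherin are reasonable evidence of endothelial identity for this purpose.

That leaves chance and plate effects. Randomised positions keep edge evaporation from systematically favouring either line, and four independent runs should expose a large, consistent difference. They may not resolve a small one, but picking the wrong line in a near tie would cost you little.

I see no remaining risk that justifies more work. Go ahead as it stands and send the better performer.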